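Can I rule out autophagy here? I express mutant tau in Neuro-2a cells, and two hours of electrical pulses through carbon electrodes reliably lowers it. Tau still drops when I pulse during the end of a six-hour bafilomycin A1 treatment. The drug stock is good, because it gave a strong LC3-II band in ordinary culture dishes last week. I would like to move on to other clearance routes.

**Best answer:** Not yet. Last week's dishes received no current. Electrical stimulation can bring bafilomycin-raised LC3-II nearly back to vehicle levels, so you need evidence that the block holds during pulsing.

Set up your tau cells with vehicle or bafilomycin, each with sham or stimulation. Leave the drug on for all six hours, pulse for the last two, and lyse everything as the pulses end. Waiting could let markers rebuild. Blot tau and LC3-II against a loading control, treating p62 as secondary because it moves less.

Confirm that the drug raises LC3-II under sham. Then divide the bafilomycin-minus-vehicle difference under stimulation by the same difference under sham. If the ratio is near one, continued tau loss argues against autophagy. If it is well below one, given your replicate scatter, the block is unverified. In that case, check viability, lysosomal pH and drug inactivation, and validate any replacement inhibitor under pulsing too.

The evidence for this interference is thin, and your cells may not show it. These four arms will tell you.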